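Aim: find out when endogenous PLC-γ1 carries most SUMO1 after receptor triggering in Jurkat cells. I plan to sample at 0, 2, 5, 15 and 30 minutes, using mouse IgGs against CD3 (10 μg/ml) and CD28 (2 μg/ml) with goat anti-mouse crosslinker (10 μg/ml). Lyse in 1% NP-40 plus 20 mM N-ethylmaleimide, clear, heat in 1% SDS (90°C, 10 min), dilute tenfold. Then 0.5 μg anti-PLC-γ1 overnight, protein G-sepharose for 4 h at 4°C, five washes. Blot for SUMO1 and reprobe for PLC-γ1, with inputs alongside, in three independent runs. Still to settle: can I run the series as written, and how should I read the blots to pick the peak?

The stimulating antibodies will travel into the lysate on the cells, and protein G binds both mouse and goat IgG. In a native pull-down, they could bring down receptor complexes containing other sumoylated proteins. To mislead you here, though, those complexes would have to survive ten minutes at 90°C in 1% SDS, or reassemble after dilution, and then contribute a band just above PLC-γ1. That is unlikely. Any IgG that regains protein G binding should arrive without its cargo, occupy little of the beads' capacity, and run at about 50 and 25 kDa on a reducing gel.

Modified PLC-γ1 could also be lost before the heating step, either to SUMO proteases or to the clearing pellet. N-ethylmaleimide at 20 mM should deal with the proteases, provided it is fresh and the lysis buffer contains no thiols. The pellet would shift the peak only if a large, time-dependent share of the conjugate became insoluble. PLC-γ1 is largely cytosolic and its signalling complexes are generally extracted by 1% NP-40, so I would not expect that to dominate, although your inputs would not reveal the loss of a small modified pool.

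You can run the series as written, diluting into NP-40 buffer and stopping each time point promptly in the cold. Look for SUMO1 signal above the roughly 150 kDa PLC-γ1 band, starting around 165–175 kDa and including any higher ladder. The reprobe may show only the unmodified band, since the modified fraction is usually small. Using unsaturated exposures, divide the shifted SUMO1 signal by the PLC-γ1 recovered in the same lane, and compare that ratio with time zero within each run. The peak is the sampled time with the consistently highest ratio. If neighbouring times trade places between runs, report a window, and if 30 minutes is highest, extend the series.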